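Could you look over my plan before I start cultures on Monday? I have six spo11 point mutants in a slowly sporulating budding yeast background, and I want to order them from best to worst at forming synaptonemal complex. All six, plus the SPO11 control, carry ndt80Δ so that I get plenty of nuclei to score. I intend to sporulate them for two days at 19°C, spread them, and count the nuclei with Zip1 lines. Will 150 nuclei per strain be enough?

That is enough, but switch to NDT80 strains. Prolonged arrest lets some severe alleles synapse in nearly every nucleus, probably through continued breakage, while barely helping others. Your order could come out wrong, and the control would not warn you.

Keep one temperature, run a pilot time course for each strain, and harvest when Red1 staining and synapsis peak. Match stages by scoring only Red1-positive nuclei, scanning extra spreads if necessary. Rank by the fraction with at least two Zip1 lines, and confirm that order at neighboring time points.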